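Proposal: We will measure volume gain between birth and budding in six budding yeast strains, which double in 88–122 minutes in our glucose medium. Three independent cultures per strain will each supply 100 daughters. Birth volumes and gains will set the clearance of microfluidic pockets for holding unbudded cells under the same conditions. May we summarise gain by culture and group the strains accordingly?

Review: These strains will be sorted on a quantity with two inputs, growth rate and time. Such quantities mislead when read as evidence of just one input, as when a low forest score is taken for sparse trees although it also reflects disagreement among maps. In yeast at these doubling times, slow daughters add less volume over a normal G1, so a search for cell-cycle regulators should compare minutes at matched birth size.

Your purpose, however, is to size pockets. Slow growth may well reduce some strains' gains, but a cell needs the same room whatever explains its volume, and you will use the pockets under the conditions measured. Keep volume gain, summarise its median and upper range for each culture, and group the strains as proposed.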